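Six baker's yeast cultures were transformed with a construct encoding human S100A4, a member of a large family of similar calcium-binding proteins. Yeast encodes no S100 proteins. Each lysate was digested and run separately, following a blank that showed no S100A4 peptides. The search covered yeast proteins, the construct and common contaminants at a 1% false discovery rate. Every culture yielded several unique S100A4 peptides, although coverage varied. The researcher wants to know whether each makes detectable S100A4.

A peptide identification arises when a search matches a spectrum to a candidate sequence. Matches credited to one protein therefore combine its real peptides, chance errors, and possibly carryover or misassigned spectra from similar proteins.

When a sample contains many close relatives, a missing member can still collect several "unique" peptides. Two hits then need not mean presence, and zero hits may never occur. Separate runs require comparing coverage of the distinguishable sequence with the abundance of those peptides, reading patchy traces as probable absence. Mixed tandem mass tag batches can make even coverage misleading, so they require same-batch negatives and independent confirmation.

Here, however, the host has no S100 proteins, and the construct supplies only one. There are no relatives to be mistaken for it, and the blanks show no carryover. That leaves ordinary chance matches, which the false discovery filter and a second peptide already guard against.

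The usual two-peptide rule therefore applies. Report S100A4 as detected in all six cultures. Uneven coverage does not overturn those identifications.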